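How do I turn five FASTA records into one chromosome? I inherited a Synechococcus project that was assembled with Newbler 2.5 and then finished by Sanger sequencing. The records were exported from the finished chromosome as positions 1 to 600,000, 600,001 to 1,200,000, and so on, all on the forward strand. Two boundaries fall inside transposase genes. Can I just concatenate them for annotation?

Yes, you can. Joining needs more care with raw Newbler contigs, which may overlap, and with collapsed repeats, whose tips may come from a different locus. Your records are consecutive slices of a finished sequence, so every base occurs exactly once, and a boundary inside a transposase changes nothing. Sort them numerically by starting position, remove the individual headers, and concatenate them under one header without trimming or adding Ns. Confirm that the total length equals the last record's end coordinate, and then run your annotation.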